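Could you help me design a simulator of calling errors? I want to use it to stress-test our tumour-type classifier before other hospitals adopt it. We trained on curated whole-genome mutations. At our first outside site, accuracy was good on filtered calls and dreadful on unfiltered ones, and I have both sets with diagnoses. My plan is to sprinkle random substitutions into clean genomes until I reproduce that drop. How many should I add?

Find out what needs simulating first. One context-specific artefact can cause most of such a drop, and random substitutions would miss its consistent push.

Compare failed, passing and training trinucleotide spectra by tumour type. Take classes inflated across unrelated cancers and check for neighbouring repeats. Remove each class's failed calls alone, rescore the unchanged model, and divide the gain by the filtered-minus-unfiltered accuracy gap. Dominance isn't guaranteed, so confirm it on held-out tumours. If one artefact dominates, simulate it in its real context and at its observed abundance, then add scattered errors.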